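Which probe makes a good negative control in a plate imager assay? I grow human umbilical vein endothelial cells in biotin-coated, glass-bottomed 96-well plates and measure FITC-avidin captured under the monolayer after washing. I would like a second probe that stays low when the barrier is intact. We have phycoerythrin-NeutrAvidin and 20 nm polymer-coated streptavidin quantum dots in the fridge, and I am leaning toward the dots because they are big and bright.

Use the phycoerythrin-NeutrAvidin. It shares avidin's path between cells, so its greater size should keep its signal lower. Size cannot rank probes that take different paths, and those dots appear to go through cell bodies. Their apparent permeability can be roughly fourfold that of albumin-sized avidin in resting endothelium, making good wells look leaky. This is not established across cell types or coatings, so try dots in a spare well and overlay the cell outlines. Diffuse signal over cell bodies suggests passage or uptake there and should not be scored as junctional leakage.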